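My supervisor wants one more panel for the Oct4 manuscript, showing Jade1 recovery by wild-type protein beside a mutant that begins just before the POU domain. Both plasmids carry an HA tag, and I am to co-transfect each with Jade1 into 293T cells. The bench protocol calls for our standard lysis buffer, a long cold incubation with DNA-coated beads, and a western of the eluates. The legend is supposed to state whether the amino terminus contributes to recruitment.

A rushed panel could declare the amino terminus essential when the mutant had simply been degraded in the tube. Oct4 missing that end can be vulnerable even in chilled lysate, our standard inhibitors hardly restrain the proteasome, and an input taken beforehand would hide the problem.

My priority is therefore fresh MG-132 on top of those inhibitors: 2 µL of 10 mg/mL stock per mL, giving 20 µg/mL, in every sample and every buffer through binding. The size of the loss is not established, so I will try a DMSO-only set alongside. Blotting beads and liquid together, I need last-to-first signal ratios around one for both HA proteins and Jade1. If they are lower, I will shorten the incubation.

I will use MORE DNA, whose Oct4 dimers favor Jade1 recruitment, and bind for four hours at 4 °C in 100 mM KCl, then wash three times at that salt.

I could also err in the other direction, because wild-type Oct4 can depress co-expressed Jade1 and flatter the mutant. With Oct4 recovery comparable, I will plot the fraction of input Jade1 captured, less the fraction captured from Jade1-only lysate.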